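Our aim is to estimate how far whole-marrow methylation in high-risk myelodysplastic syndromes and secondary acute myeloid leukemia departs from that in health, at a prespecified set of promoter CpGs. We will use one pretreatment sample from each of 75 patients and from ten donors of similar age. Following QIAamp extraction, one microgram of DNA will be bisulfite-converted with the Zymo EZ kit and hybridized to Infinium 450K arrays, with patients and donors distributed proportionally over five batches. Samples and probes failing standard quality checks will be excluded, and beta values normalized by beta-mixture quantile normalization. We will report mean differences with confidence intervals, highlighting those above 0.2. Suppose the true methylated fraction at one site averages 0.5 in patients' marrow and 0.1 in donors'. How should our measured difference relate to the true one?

The true difference is 0.4, so I want to see whether any step could gain or lose a substantial part of it. One microgram of DNA represents roughly 150,000 diploid cells and is within the kit's capacity. Even if bisulfite treatment destroyed 90%, I would still have tens of thousands of copies of the site. Conversion is typically around 99%, and a 1% failure would move 0.1 to 0.109 and 0.5 to 0.505, costing only 0.004 of the difference.

Next I consider the array's response. Beta is methylated intensity divided by total intensity plus a small offset, usually 100 against signals in the thousands. Background and probe chemistry pull extreme values inward, especially for type II probes, and beta-mixture normalization reduces that probe-type bias. Neither 0.1 nor 0.5 is near saturation. As a rough estimate, donors might read 0.10–0.15 and patients 0.47–0.52. Compression would have to halve the difference to bring it down to 0.2, which is unlikely for a probe that passes quality checks.

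Could batches create or mask it? I would expect shifts of a few hundredths, but each batch holds about fifteen patients and two donors, so a shared shift cancels from the comparison. Only a small residual should remain beside a signal of 0.4. Patient and donor marrow also differ in cell composition, but that is part of the whole-marrow quantity being estimated. It would matter only for a claim about methylation changes within a particular cell type.

I therefore expect the measured difference to track the true one closely, probably with slight attenuation, at roughly 0.35–0.40 higher in patients. It should comfortably exceed the 0.2 threshold, and the design is suitable as planned.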